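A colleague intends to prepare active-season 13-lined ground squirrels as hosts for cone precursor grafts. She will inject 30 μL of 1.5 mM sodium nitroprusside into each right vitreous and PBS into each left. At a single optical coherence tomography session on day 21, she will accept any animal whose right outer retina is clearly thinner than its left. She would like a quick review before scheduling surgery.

Scan both eyes before injecting, then judge each against its own starting thickness at several registered sites on day 21. This dose also injures roughly one PBS fellow eye in two, through a mechanism that remains open. Some are as damaged as the treated eye, so her rule could reject well-lesioned hosts because their eyes match. She should record left-eye loss as a result in itself and randomize separate squirrels to vehicle alone for healthy reference tissue. Approve the plan once hosts are selected by thinning from baseline.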